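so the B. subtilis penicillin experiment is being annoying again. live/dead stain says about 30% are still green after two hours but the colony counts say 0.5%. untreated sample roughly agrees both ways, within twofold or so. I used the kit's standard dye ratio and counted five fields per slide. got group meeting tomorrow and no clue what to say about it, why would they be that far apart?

Most likely both measurements are right, and many of your green cells can't form colonies. Assuming it's the usual SYTO 9 and propidium iodide kit, green only means that the membrane still excludes the red dye. Penicillin-damaged cells can pass that test, then lyse during dilution or on the plate. Your untreated control argues against a bad dye ratio, and counting only five fields won't explain a sixtyfold gap.

Check the denominator tonight, though. B. subtilis lyses readily in penicillin, and lysed cells vanish from the slide. Your 30% is probably a fraction of the cells still visible, whereas the 0.5% is relative to the starting count. If only a tenth remain, 30% green becomes 3% of the original population. Compare green cells per field before and after treatment, correcting for volume and concentration, or use the OD drop as a rough guide. Look for chains too, since ten green cells in a chain give just one colony.

The plates could also be undercounting, through penicillin carryover or osmotic shock. Carryover shows up as disproportionately few colonies on the least diluted plates, and penicillinase fixes it. For fragile cells, dilute in warm medium and mix gently.

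Next time, take OD, green cells per mL and CFU per mL at 0, 1, 2 and 4 hours. Plate with your usual method and the gentler one with penicillinase, and recount at 48 hours. If the gap persists, put washed cells on a drug-free nutrient agarose pad and watch how many divide. If you treat in minimal medium, also try a most probable number count in that medium without penicillin, since some damaged cells might recover in liquid but not on rich agar.

For tomorrow, I'd say: "At two hours, 0.5% of the starting CFU are recoverable on our agar, while 30% of the remaining cells have intact membranes. I'm using CFU as the survival measure, and checking how much of the gap comes from lysis and plating losses."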